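Petals from Arabidopsis buds dosed daily with potassium iodide stain more brightly for superoxide, although the treatment is intended to remove hydrogen peroxide. The mechanism is unknown, and a change in petal cell shape could belong to either oxidant.

Ferrostatin-1 poses a similar difficulty. It is used to ask whether ferroptosis, an oxidative cell death, drives prostaglandin release. Yet it can reduce release from healthy cells as well, possibly because ordinary synthesis needs lipid peroxides.

In each case, a reagent moves two things and the interpretation mentions only one.

**Worked case**

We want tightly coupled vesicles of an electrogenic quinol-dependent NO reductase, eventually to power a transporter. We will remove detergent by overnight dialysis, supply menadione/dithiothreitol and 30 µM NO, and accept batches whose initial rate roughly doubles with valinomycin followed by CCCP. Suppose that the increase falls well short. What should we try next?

The acceptance test treats the ionophores as acting solely on the gradient. Catalysis is the overlooked variable, like superoxide in petals or normal synthesis in healthy cells. Those cases suggest where to look, but cannot give the direction of error. It is a particular fact that valinomycin directly inhibits at least one such reductase, enough to turn a doubling into a rise of about 40%. We might then rebuild vesicles that were already tight.

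Before altering the dialysis, borrow the idea of giving ferrostatin-1 to healthy cells, and apply the reagents where their target is missing. Detergent-solubilised enzyme has no gradient, so assay it with valinomycin, CCCP, both, and solvent, at working concentrations. If CCCP is innocent, retest untouched vesicles with about 10 µM CCCP alone, since adding it after valinomycin cannot undo inhibition. NO above roughly 20 µM can also curb uncoupled turnover selectively, so record separate traces to exhaustion and compare slopes at the same concentration, near 5–10 µM.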